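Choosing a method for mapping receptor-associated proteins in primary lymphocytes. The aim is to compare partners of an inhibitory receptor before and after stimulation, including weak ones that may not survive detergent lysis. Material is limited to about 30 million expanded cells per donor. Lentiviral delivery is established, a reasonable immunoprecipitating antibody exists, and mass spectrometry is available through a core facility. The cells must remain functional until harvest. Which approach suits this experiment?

I'd use proximity labeling, with UltraID fused to the receptor's cytoplasmic tail through a flexible linker. It marks neighbors in living cells, so weak partners need not survive lysis. UltraID is also small and tends to give less background than TurboID before biotin is added.

- Validate the fusion first. Aim for near-endogenous surface expression and confirm that it still inhibits, since a tag can disturb tail motifs.
- Compare the receptor with a membrane-anchored UltraID control, each with and without stimulation. That allows about 7 million cells per condition, with a little left for checks. Use at least four donors, analyzed as pairs.
- Engage the inhibitory receptor with its ligand alongside the activating stimulus, as recruitment often needs both.
- Pilot 50 and 500 µM biotin for 2 and 16 hours, since the standard 50 µM for 10 minutes can give no detectable labeling in expanded human T cells. The minimum time is uncertain and other lymphocytes may differ, so go shorter if 2 hours labels well. Choose the lowest dose and shortest pulse that recover a known partner, check that function holds, and match them across conditions. Expect to capture partners accumulated over hours of stimulation.
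- Wash thoroughly in cold PBS to remove free biotin, lyse in RIPA and start with about 25 µL of magnetic streptavidin beads. Wash stringently, and ask the core for low-input on-bead digestion with data-independent acquisition.

RPMI contains enough biotin to cause some labeling before the pulse. Keep the cells in their normal medium anyway, because biotin deprivation can trigger stress and inflammatory responses in T cells, and measure that background with a no-added-biotin control.

TurboID is the fallback if labeling is too weak, though it can deplete biotin and stress cells. APEX2 offers one-minute snapshots, but its peroxide pulse can kill primary T cells and perturbs phosphatases and phosphotyrosine signaling. Immunoprecipitation with mass spectrometry is preferable if tagging breaks the receptor or you need the first minutes of signaling, ideally after crosslinking with about 1 mM DSP to retain weak partners.

Otherwise, save the antibody for confirming your best hits in untransduced cells, by co-immunoprecipitation or proximity ligation, because biotinylation alone does not prove binding.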